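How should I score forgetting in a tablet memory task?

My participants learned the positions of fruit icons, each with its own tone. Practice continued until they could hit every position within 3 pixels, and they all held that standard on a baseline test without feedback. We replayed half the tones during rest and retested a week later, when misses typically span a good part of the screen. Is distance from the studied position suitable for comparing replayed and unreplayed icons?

Yes, it is. That score becomes misleading when loose training leaves people remembering their own displaced versions of the positions. A cue may then preserve a wrong spot, and you would need to measure movement from the baseline response.

Your baseline responses were all within 3 pixels of the targets, so the two distances cannot differ by more than 3 pixels, which is trivial beside your delayed misses. Compute each icon's final distance from its studied position, subtract each person's replayed mean from their unreplayed mean, and test those differences against zero.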